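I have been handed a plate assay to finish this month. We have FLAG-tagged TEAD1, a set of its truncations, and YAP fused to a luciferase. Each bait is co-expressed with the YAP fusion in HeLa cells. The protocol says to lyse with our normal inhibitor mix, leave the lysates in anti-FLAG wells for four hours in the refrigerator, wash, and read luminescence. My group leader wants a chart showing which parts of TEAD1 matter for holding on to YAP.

Ordinarily I would plot light per well and call the dim constructs poor binders, but a well also goes dim if its bait is destroyed. This plate is really a long pull-down in lysate. A deletion may expose a region that invites degradation, our mix barely inhibits the proteasome, and refrigeration is no guarantee. An aliquot taken at lysis would look fine, and I cannot normalize to bait that has mostly disappeared.

First, I will add fresh MG-132 alongside our protease and phosphatase inhibitors. Diluting a 10 mg/mL DMSO stock 1:500 gives 20 µg/mL, or about 42 µM. Every lysate gets it, controls too, and so do the dilution and binding buffers.

Second, I need a pilot against DMSO alone, because the dose rests on thin evidence from one Oct4 truncation. I will harvest matched wells at zero and four hours, adding SDS sample buffer without washing so that I collect both free and captured protein. Then I will blot for FLAG and YAP.

Third, I will divide each final band by its starting band. I want values near one for every bait and the partner. If they fall short, I will cut the incubation or adjust the inhibitors before comparing anything. If everything survives in DMSO, I can omit the drug. Rescue would not prove that the proteasome is responsible, since calpains and some cathepsins are also inhibited, and nothing added at lysis restores protein lost inside cells.

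Fourth, I will read luminescence in every input, because the constructs might change YAP abundance. My score will be bound light divided by input light, minus the same ratio for YAP-only lysate. I will compare scores at similar captured FLAG levels. If inputs vary widely, I will express YAP separately and dispense equal amounts.

Finally, antibody capture leaves me no DNA site to choose. If we move to DNA-coated wells, I will first check that the site configuration supports recruitment by full-length TEAD1.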